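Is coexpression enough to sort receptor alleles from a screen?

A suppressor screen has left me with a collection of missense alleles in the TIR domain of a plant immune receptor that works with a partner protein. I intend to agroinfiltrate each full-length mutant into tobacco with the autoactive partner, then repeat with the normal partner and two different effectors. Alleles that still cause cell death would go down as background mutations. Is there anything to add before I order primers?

Order primers for the TIR fragment too. All your planned tests use the overexpressed pair, and a defect hidden in that setting can stay hidden with every trigger.

Find a wild-type TIR fragment that reliably kills tobacco tissue on its own, as residues 1–250 do for RPS4. Make each mutation in a tagged copy and express it with no partner or effector, next to the wild-type fragment and a GFP control. Read the leaves after roughly three days. Run your full-length tests as planned, and immunoblot both sets before tissue collapses.

Provided protein levels are normal, a repeatable drop in death in either assay counts as impairment. An allele that fails only as a fragment has a TIR signaling defect. Only those that pass both assays belong among your possible background mutations.

Experience with this is narrow, and the fragment may be oversensitive. Include a known harmless variant if you can, and check conflicting or apparently harmless alleles genetically. If your wild-type TIR domain has no autoactivity, the fragment test cannot be used.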